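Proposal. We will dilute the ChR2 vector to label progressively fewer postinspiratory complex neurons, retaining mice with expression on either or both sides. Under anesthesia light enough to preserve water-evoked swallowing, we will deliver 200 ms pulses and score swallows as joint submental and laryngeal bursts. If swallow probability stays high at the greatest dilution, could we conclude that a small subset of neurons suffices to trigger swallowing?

Review. Readers will ask about anesthetic suppression, but preserved water swallows answer that. My concern is that the design thins out the input to a patterned act while treating muscle activity as proof of the whole act. A partly recruited circuit may lose coordination before it loses output.

Your most dilute group is the likeliest to have sparse, lopsided labelling, and so possibly an incompletely engaged swallow generator. False swallows would therefore collect in exactly the group on which the claim rests, and the conclusion would not follow.

Although the evidence is still thin, such mice can show clear bursts in both muscle groups that peak larynx first, remain within the pulse and scale with its length. Please add an atypical mixed category for these, distinct from ordinary laryngeal activation.

A single pulse length cannot reveal scaling, so use five between 40 and 200 ms. Require a swallow to peak submentally first, as with water, to outlast short pulses, and to have a duration independent of theirs. Count labelled neurons on each side, blind to the EMG, since number and imbalance may vary together. Claim sufficiency only if sparsely labelled mice meet all three timing criteria.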